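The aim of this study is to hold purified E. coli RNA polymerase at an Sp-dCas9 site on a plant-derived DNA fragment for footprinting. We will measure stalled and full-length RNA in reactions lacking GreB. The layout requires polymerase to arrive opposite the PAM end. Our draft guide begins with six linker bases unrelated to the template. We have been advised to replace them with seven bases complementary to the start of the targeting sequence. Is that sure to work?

**Expected behavior.** Left in place, an unpaired six-base 5′ tail lets extra polymerase through from the PAM-distal side. Even a plain guide passes about 40%. Does the replacement help? Yes: with this polymerase and no GreB, such an inverted repeat brings escape down to about 10%, probably by pairing with the displaced DNA strand. Both effects are established at a single target, so our plant sequence needs its own measurement.

**Guides.** We will prepare the linker version, a plain version, and the plain version with the reverse complement of its first seven bases added at the 5′ end.

**Measurements.** We will run replicate single-round reactions at equal dCas9 occupancy and transcription time. Controls will include DNA without dCas9 and a reversed target, where polymerase meets the PAM first and blocking should be nearly complete. Failure of that control will prompt a binding check. Each full-length yield will be divided by the no-dCas9 yield.

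**Decision.** We will footprint with the repeat guide if it leaks less than the plain guide, and otherwise use the plain guide.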